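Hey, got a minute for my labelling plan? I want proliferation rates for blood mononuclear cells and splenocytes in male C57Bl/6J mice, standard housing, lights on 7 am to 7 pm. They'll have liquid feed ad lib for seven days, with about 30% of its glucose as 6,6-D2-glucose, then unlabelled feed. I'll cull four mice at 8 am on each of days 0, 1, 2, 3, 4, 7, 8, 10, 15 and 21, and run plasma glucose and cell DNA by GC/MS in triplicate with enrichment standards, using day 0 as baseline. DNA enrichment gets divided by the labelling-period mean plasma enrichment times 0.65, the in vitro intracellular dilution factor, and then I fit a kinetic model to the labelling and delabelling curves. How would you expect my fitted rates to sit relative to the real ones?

The 8 am sampling is what catches my eye. Mice eat mostly in the dark, and plasma glucose turns over within tens of minutes, so its enrichment rises with feeding and falls as unlabelled glucose from the liver takes over. An hour after lights on, it may already be well below its night-time level. DNA accumulates label around the clock, while your plasma mean repeats one point in that cycle. Extra mice and triplicate injections won't average that out.

I'd expect your fitted proliferation rates to be too high, although the size, and even the direction, depends on when they last fed. If the morning value is 70% of the true mean, the labelled fractions are inflated about 1.4-fold, and the rates by roughly as much. The delabelling slope is unaffected by that scaling, but it describes recently divided cells and won't rescue the average.

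Sample plasma across the full 24 hours, and ideally normalise to plateau DNA enrichment in rapidly replaced cells, such as thymocytes. That also removes your reliance on 0.65.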